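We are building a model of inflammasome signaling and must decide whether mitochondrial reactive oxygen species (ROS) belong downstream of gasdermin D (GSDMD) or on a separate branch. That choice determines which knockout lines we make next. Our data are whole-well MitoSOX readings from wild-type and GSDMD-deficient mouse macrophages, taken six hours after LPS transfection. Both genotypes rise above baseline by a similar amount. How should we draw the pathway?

The arrow depends on ROS per cell, so first derive what a well reports. After blank subtraction, fluorescence is approximately

F = N × f × s,

where N is the number of cells plated, f is the fraction retained, and s is signal per retained cell. Unstimulated wells keep nearly all their cells, so fold change is

R = f × s(stimulated)/s(unstimulated).

Wild-type cells rupture during pyroptosis, whereas knockouts persist. If wild type loses half its cells, a response twice as large gives the same R. Your readings therefore fit either pathway.

To make f cancel between genotypes, you must equalize retention without disabling GSDMD. Glycine suits this purpose because it prevents rupture while leaving the pores active.

1. Plate both genotypes unstimulated and stimulated, each with and without 5 mM glycine. Add it one hour before stimulation and maintain it through staining, washing and reading.
2. Before staining, assay supernatant lactate dehydrogenase (LDH). Percent release is 100 × (sample − unstimulated)/(fully lysed − unstimulated). The cancellation requires protected wild-type release to approach the knockout level. Otherwise, shorten or weaken stimulation.
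3. Load 2 µM MitoSOX for 30 minutes at 37°C, wash gently, and read in imaging buffer at 510/580 nm.
4. Subtract blanks and calculate R within each genotype and glycine condition. Across independent experiments, test the genotype-by-glycine interaction by two-way ANOVA.
5. Check the remaining assumptions. Cell counts should match, glycine should leave baseline fluorescence unchanged, and 20 µM MitoTEMPO added one hour before stimulation should reduce the response. Image wells for misleading nuclear fluorescence.

If wild type exceeds the knockout once protected, draw a GSDMD contribution to ROS, allowing that it may act indirectly through plasma membrane pores. Equality despite matched lysis argues against a large contribution at that time. Evidence for this approach is limited to infected mouse macrophages, so establish protection after LPS transfection before choosing your next lines.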